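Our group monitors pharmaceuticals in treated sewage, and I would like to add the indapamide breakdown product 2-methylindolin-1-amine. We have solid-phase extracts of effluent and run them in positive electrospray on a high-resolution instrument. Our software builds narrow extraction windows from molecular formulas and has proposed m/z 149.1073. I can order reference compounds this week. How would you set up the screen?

Make m/z 147.0917 your primary trace, at ±0.003 Da, and treat 149.1073 as optional support near the detection limit. This amine readily loses two hydrogens, so the software's choice risks false negatives.

Order both the amine and 2-methylindol-1-amine, and identify peaks by retention time. That oxidation product, once protonated, has exactly the same formula as your primary ion.

The preference comes from a single instrument, so run fresh standard in full scan at low collision energy, and keep whichever ion gives the better reproducible signal-to-noise ratio in spiked effluent extract.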